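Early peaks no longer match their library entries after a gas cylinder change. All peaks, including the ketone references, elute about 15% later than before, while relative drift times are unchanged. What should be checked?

Check the carrier gas supply first, because a uniform delay with unchanged relative drift times points to reduced column flow. In order of likelihood:

- The delivery pressure may be low. Compare it with the previous setting and the instrument specification while gas is flowing, and reset it.

- A valve may be partly closed or a line restricted. Pressure that sags as the flow ramps up suggests this. Open the valves and inspect the tubing and any trap disturbed during the change.

- A connection may be leaking. Test the disturbed fittings with an electronic leak detector and remake any that fail. Avoid soap solution, which can contaminate the IMS.

Also confirm the gas and grade on the label, and that the usual method loaded after any restart. If the supply is sound, check column temperature and measure the carrier flow. Low flow despite correct supply pressure calls for a check of the septum and flow controller.

Once it's fixed, let the system purge until the reactant ion peak is stable, then rerun the ketones and update the retention index calibration.

The shifted runs are probably usable. Recalculate their indices against ketones run under the same slow conditions, and most matches should return. Confirm anything eluting before the first ketone with a standard, since its index is extrapolated.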